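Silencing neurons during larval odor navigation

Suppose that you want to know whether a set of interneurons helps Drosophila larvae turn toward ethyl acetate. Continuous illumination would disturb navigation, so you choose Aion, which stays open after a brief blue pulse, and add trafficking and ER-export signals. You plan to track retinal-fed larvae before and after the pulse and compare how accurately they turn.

Treating the pre-pulse tracks as normal navigation could give you a false reference. This modified channel, expressed from 20xUAS, can impair larval nociceptive responses without deliberate activation, which is reason to check navigation too.

Begin with 5xUAS, which retains silencing. Track unpulsed, retinal-fed larvae beside larvae carrying only the driver or only the effector. Where turning differs, eliminate stray light, shut the channel at 595 nm and repeat. Improve the light control if turning recovers; if it does not, try reducing expression and track again. Keep a line that matches both controls, responds to opening and recovers on closing.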